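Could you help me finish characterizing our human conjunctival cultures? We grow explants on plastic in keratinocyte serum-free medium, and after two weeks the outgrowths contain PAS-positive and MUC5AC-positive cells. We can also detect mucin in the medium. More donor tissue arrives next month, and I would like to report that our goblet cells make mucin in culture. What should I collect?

Above all, freeze RNA and protein from each donor's dispase-isolated epithelium before culturing. Under your conditions, staining and release can outlast MUC5AC transcription, possibly because old stores remain, and much of the loss comes within a week.

Harvest sister outgrowths, without the explants, on days 7 and 14. Run MUC5AC RT-qPCR and subtract the mean Cq of several stable reference genes to get ΔCq. At near-100% efficiency, the fraction retained is 2^−(culture ΔCq − day-0 ΔCq). Believe a negative only when the references and day-0 MUC5AC amplify.

Blot reduced lysates from a 3–8% Tris-acetate gel, quantifying MUC5AC around 500 kDa and above per microgram loaded. Measure lysate and medium separately by UEA-1 lectin assay, using equal collection intervals and dividing by total cell protein.

Report continuing production only if transcript stays quantifiable, full-size protein stays clear, and both hold up alongside storage and secretion through week two. Compare with day 0 too. Validated cutoffs are lacking, so derive acceptable declines from sister-culture variation and minimum levels from pilot donors.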